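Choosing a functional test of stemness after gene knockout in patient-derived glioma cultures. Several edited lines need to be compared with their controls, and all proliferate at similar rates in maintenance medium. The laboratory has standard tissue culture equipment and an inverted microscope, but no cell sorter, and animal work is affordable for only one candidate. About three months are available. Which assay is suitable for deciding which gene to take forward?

Use an in vitro limiting dilution sphere assay. It measures the frequency of self-renewing cells, which can differ even when bulk growth is identical, and it needs only hand pipetting and an inverted microscope.

- Dissociate to single cells, pass through a 40 µm strainer and count live cells.
- Seed low-attachment 96-well plates at 1, 3, 10, 30, 100 and 300 cells per well, with 12 to 24 wells per dose. Pilot the range with controls, and fill the edge wells with PBS.
- Top up with medium and growth factors twice weekly without aspirating, so that no spheres are lost.
- At two to three weeks, score each well blind as positive or negative, using a preset cutoff such as 50 µm. Recheck negatives a week later for slow starters.
- Estimate frequencies and confidence intervals with the free ELDA tool. Run three independent experiments with matched controls, ideally with two guides per gene.

I would add an arm in which cells spend seven days in 10% serum before being washed and plated in stem medium, keeping both floating and attached cells. This tests whether self-renewal survives a push to differentiate, and can expose defects that maintenance medium hides. If your cultures are H3K27M, a week may be too short, so also start T25 flasks of one million cells in 10% serum, return floaters at each feed and count floating spheres at four to five weeks. Controls may regrow spheres after the early die-off while knockouts do not, although this is uninformative in lines whose controls never regrow them.

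Allow three weeks for the pilot, five for staggered repeats and four to replate spheres from the best two candidates, since short-lived progenitors can also form a first sphere. Take forward the gene with the largest drop that holds across guides, on replating and preferably in a second patient's culture.

If a line forms spheres poorly, run the same dilutions on laminin and score colonies. If aggregation is heavy, colony formation in methylcellulose is better because it keeps cells apart. Bulk sphere counts in maintenance medium and markers such as CD133 are too unreliable to decide on. Save the animals for an orthotopic limiting dilution test of the winner, since sphere formation alone doesn't establish tumor initiation.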